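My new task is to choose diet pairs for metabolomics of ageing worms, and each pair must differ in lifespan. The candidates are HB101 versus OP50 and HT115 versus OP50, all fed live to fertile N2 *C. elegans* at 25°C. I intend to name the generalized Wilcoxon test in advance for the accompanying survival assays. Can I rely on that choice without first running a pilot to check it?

Yes, I can. These are the very worms, foods and temperature for which the pattern is established. Both foods give a mean lifespan some 15% above that on OP50, and they alter mortality mostly before the tenth day of adulthood. Wilcoxon weights those early deaths most heavily. Selecting pairs by logrank alone could make me discard a useful contrast, because later deaths can cancel the early signal.

I will date the analysis plan, run all three foods together, score daily, and test each candidate against OP50. I will also give the logrank result, since Wilcoxon is less responsive to late effects. Each diet gets a Kaplan-Meier mean and an age at 75% mortality, and each pair gets a confidence interval for its mean difference. That interval is my measure of the contrast's size. A large logrank P value would not qualify any pair as a control with matched lifespans.

I am going ahead with both pairs, with Wilcoxon as primary and no timing pilot.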